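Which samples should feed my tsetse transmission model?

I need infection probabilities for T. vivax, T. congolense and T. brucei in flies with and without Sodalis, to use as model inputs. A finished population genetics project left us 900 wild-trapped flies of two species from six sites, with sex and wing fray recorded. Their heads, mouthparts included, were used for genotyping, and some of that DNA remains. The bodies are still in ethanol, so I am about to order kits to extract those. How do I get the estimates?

Screen the head DNA you already have, for all four organisms. Heads with mouthparts include foregut and salivary ducts, and yield Sodalis and all three trypanosomes. Even T. brucei can reach several percent, despite gland infections typically being below 1% by dissection.

The bodies would feed your model inflated probabilities. Wild tsetse eat about every three days, and ingested trypanosome DNA reportedly stays detectable in abdomens for up to eight days, compared with one day in heads. If one meal in twenty carries parasites, up to roughly 0.05 × 8 / 3, or 13%, of bodies could be positive without infection.

Run ITS1 and Sodalis haemolysin PCRs. Confirm that negative extracts still amplify tsetse DNA, sequence some positives and check Sodalis absence by qPCR. For each trypanosome, fit a logistic regression on Sodalis, sex, wing fray and a combined site-and-fly-species factor, then carry the predicted probabilities and their uncertainty into your model.

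Keep infectiousness as a separate parameter, since head positivity does not prove it and misses midgut-only infections. Those clearance times rest on limited evidence, so consider testing a few dozen matching abdomens.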